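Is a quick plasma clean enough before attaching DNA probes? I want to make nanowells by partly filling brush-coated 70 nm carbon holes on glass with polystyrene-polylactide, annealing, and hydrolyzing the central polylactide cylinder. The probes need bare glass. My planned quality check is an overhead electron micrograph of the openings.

**Best answer:** Overhead images can't tell you. Acid-cleavable polystyrene–poly(methyl methacrylate), underfilled into 75 nm carbon holes with oxide floors and a styrene-rich brush, leaves buried plugs tens of nanometers thick. Your polymer might behave differently, but similar plugs would keep the glass covered.

Cross-section several wells by transmission electron microscopy, alongside brush-only wells. If both hold thick residue, improve the brush rinse and resection. If only thin brush remains, clean as planned. If only the assembled wells are plugged, use directional oxygen plasma for thickness divided by in-well rate, plus overetch, checking that enough mask survives.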